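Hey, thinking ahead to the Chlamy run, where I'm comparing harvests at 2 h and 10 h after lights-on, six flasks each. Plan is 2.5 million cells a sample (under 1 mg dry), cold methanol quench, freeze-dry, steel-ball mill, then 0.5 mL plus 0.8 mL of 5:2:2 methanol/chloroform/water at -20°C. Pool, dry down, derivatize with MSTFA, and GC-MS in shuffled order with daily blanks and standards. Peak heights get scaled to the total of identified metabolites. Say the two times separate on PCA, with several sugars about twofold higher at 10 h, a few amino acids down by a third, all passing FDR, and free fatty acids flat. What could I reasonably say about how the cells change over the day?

Let's follow the metabolites out of the cell. Some may leak during quenching, freeze-drying removes volatiles, and milling opens the cells. Extraction leaves starch and most protein behind, and our solvent recovers some classes better than others. MSTFA and the detector add their own preferences. But we compare each compound with itself, so consistent losses cancel. To fake the sugar result, recovery would have to double between harvests. With under 1 mg extracted twice in 1.3 mL total, saturation or a matrix effect that large is unlikely.

Finally, we divide by the identified total. Could rising sugars push amino acids down arithmetically? A one-third drop needs the total to rise by half, which would also lower otherwise unchanged fatty acids. They stay flat and only a few amino acids fall, so that explanation fits poorly. Scaling does hide overall cell growth, however.

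We can reasonably say that composition shifts between 2 and 10 hours, with several sugars doubling in relative abundance, some amino acids falling by a third, and no detectable change in free fatty acids. That fits daytime accumulation of photosynthetic carbon, perhaps with amino acids drawn into growth, although we haven't measured flux, amounts per cell, starch or storage lipids.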